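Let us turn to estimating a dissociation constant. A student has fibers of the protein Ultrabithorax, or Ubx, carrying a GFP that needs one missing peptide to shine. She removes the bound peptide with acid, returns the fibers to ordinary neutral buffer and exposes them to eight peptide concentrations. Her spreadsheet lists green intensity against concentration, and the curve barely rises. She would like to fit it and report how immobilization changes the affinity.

Fitting now could mistake blocked sites for weak affinity. Negative residues surrounding the vacant pocket seem to latch onto positive Ubx, keeping peptide out. She should prepare new fibers with 1.0–1.25 M NaCl in both the acid and the refolding buffer to screen those charges. Half molar will not do, while 1.5 M buries the response in background. This explanation is inferred, so she must confirm that fibers given 120 µM peptide clearly outshine peptide-free controls. Only then should she repeat the titration and attempt a fit.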